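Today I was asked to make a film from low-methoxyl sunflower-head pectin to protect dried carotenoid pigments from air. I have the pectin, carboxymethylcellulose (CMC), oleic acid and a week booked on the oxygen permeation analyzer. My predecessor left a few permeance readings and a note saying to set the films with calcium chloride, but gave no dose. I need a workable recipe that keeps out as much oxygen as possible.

I need charged carboxyl groups for calcium to bridge. Their share is about 1/(1 + 10^(pKa − pH)), and pectin's pKa is near 3.5. Chloride tends to drive the mixture to that very pH, leaving half uncharged. Calcium propionate should bring it nearer 4.8, where about 95% are charged, so I will use that, with acetate as my fallback. I expect lower oxygen permeance, although extra crosslinking is only the probable explanation.

1. With no established dose, I will use 1.9 mmol of calcium, or 354 mg of anhydrous propionate, for 3.0 g of pectin and 0.9 g of CMC. Going higher risks cracks.
2. I will dissolve the pectin in 50 mL of water at 80 °C and add the oleic acid. The CMC goes into 25 mL at 70 °C, and I will combine the two at 75 °C.
3. I will dissolve the salt in another 25 mL, feed it in slowly with vigorous stirring, and keep stirring at 75 °C for 30 minutes.
4. At room temperature, I will check for pH 4.4–5.0. A value around 3.5 would tell me that much of the pectin is still protonated.
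5. I should allow for 1.5–2 times the viscosity of a chloride mixture. If it pours badly, I will spread it with a 1.2 mm blade gap. Drying takes 18 hours at 40 °C.
6. I will prepare matching controls with 211 mg of anhydrous calcium chloride, run replicates at the pigments' storage humidity, and compare permeance multiplied by thickness.

I cannot skip those controls, because other groups' findings are mixed and sunflower pectin may behave differently. If my extract is already buffered near pH 5, I may gain little. Whichever salt wins, the pigments will still need an outer moisture barrier.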